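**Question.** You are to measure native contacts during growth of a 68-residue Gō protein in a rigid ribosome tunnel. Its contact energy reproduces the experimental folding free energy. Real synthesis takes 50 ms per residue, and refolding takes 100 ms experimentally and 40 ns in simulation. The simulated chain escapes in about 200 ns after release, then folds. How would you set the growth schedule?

**Model answer.** Overstabilised contacts are the usual worry with Gō models, but these are already calibrated. What remains is a passage filled at a chosen pace and cleared by diffusion. If filling gets ahead, the contents can jam together.

Preserving relative rates gives 50 ms × (40 ns / 100 ms) = 20 ns per residue. That scaling accounts only for folding, and the result is a tenth of the escape time. It risks inflating the native contact fraction, Q, probably through crowding, and so making structure seem to form early.

The schedule must also allow the chain to travel down the tunnel, despite its folding after release. Treat 20 ns as provisional and compare it with 200 ns, using 30 to 50 independent trajectories each. Examine mean Q and its uncertainty at every length. If the faster profile is higher, compare 200 with 2,000 ns, and adopt the shortest interval that a tenfold slowdown leaves unchanged.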